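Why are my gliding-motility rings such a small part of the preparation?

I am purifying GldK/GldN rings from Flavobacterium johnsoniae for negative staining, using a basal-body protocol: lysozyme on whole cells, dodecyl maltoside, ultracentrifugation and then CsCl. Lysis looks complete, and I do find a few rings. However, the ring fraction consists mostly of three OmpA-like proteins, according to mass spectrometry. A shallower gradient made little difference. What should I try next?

OmpA-like proteins bind peptidoglycan, so leftover wall fragments can bundle them into particles that pellet and band with your rings, even after complete lysis. Digest the wall once it is exposed. Lyse with detergent first, clarify, and pellet at about 140,000 × g for 40 minutes. Resuspend in detergent buffer containing 0.5 mg/mL lysozyme and 5 mM EDTA, incubate for 15 minutes at 37 °C, and pellet again before CsCl. The released proteins should remain in the supernatant. This explanation is inferred, so compare both orders on a split culture.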